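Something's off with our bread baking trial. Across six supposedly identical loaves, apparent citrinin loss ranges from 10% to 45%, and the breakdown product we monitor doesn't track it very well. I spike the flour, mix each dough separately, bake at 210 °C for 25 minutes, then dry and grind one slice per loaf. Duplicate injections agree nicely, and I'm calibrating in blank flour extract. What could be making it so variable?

My best bet is the single slice. The crumb stays below about 100 °C while the crust gets much hotter, so citrinin loss is concentrated there, and slices with different proportions of crust give different answers. Duplicate injections only show that the instrument is repeatable. Grind whole loaves, or opposite quarters, and compare with the dough on a dry weight basis.

Uneven spiking comes next. Spike a small portion of flour, let the solvent evaporate, and blend it stepwise into one batch. Sample each dough just before baking so every loaf has its own starting value.

Baking and drying could also differ. Record oven position and weight loss, and freeze-dry if possible, since hot drying can degrade more citrinin. Flour extract won't correct for bread's recovery or ion suppression either, so add carbon-13 labelled citrinin before extraction, or calibrate with spiked blank bread.

To tell these apart, take leftovers from your 10% and 45% loaves, grind crust and crumb separately, and extract each in triplicate. Similar crumb values with much lower crust values point to sampling, different crumb values suggest spiking, and scattered triplicates implicate grinding or extraction.

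Even then, don't expect the breakdown product to mirror the loss. Citrinin forms several products and can bind to starch and protein, and your marker may itself react further.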